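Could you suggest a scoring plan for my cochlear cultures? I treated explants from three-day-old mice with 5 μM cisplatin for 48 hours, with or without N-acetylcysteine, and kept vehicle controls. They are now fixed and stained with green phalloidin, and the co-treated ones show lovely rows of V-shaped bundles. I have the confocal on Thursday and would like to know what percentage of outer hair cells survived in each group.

Before Thursday, add a myosin VIIa antibody to label cell bodies. Cisplatin can decapitate hair cells, leaving a convincing bundle with no cell beneath it, so phalloidin alone may overstate survival by several percent and make partial rescue look complete.

At matched positions, image equal lengths from the bundles down through the bodies. Check individual planes, since projections can place an orphaned bundle over a neighbor. Count a bundle only if it has its own body, and list bodies without bundles separately. Score every group this way, then report 100 × mean treated intact count / mean control intact count.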